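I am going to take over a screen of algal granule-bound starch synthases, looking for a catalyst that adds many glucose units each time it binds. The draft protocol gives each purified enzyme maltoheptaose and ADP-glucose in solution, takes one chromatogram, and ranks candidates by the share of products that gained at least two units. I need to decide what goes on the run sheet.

Activity in this kind of enzyme can jump with chain length, so I should check these candidates. If eight-unit chains react three times faster than my seven-unit acceptor, ordinary release gives about triple the repeat additions I would otherwise expect. I will measure rates by length and compare products with a distributive model using those rates, at matching glucose incorporation. Then I will sample eight-unit acceptor reactions at several low conversions, subtract initial impurities, and extrapolate the repeat-addition share to zero conversion. Candidates whose share stays clearly positive will go forward.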